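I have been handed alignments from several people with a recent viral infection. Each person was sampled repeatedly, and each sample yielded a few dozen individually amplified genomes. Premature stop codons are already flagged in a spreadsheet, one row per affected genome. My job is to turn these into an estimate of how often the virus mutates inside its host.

I need mutation events, and rows may overstate them, since a stop can survive and be inherited. Ordinary copying errors almost never coincide among so few genomes. I will therefore merge identical stops within each person's founder lineage, across all visits, leaving N events. The rate is 3N/T, with T counting possible stop-creating changes over all genomes, duplicates included.

Before merging anything, though, I must look for APOBEC3-type G-to-A editing at tryptophan codons, which can strike one position repeatedly. Such sites get their own rate, and their repeats stay separate unless I find evidence of shared ancestry.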